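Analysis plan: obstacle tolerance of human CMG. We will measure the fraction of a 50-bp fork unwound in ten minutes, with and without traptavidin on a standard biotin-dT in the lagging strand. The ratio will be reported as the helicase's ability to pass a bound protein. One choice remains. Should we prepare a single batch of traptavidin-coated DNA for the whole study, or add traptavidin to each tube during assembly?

Batch-coated DNA would carry its obstacle during helicase loading, and endpoint yield combines loading with translocation. With fly and yeast CMG, pre-binding can halve unwinding, so it is a risk for human CMG. Roadblock-free, roadblock-first and helicase-first lanes will test that together. A helicase-free biotin challenge will check retention on the duplex.

For the reported ratio, we will add traptavidin tube by tube, after loading CMG with ATPγS and before adding ATP with excess biotin. We will accept runs whose bound fraction matches a control lacking free biotin.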